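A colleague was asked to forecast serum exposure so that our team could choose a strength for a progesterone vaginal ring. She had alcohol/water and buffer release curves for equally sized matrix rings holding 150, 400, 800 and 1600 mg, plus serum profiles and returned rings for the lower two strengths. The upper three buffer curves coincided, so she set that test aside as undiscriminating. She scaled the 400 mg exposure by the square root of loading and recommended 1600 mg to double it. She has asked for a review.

The coinciding buffer curves are the detail that matters. Progesterone dissolves poorly in water, and the vagina holds less than a millilitre of fluid, which can apparently saturate even while drug is being absorbed. Removal of dissolved drug then limits delivery. Square-root scaling and alcohol/water testing both describe matrix control, so her recommendation could use four times the drug for almost no extra exposure.

I would revise the forecast as follows.

1. Assay the returned rings and subtract the residue from initial content. If the 400 mg rings kept most of their drug and released far less than in alcohol/water, provisionally predict the same delivered mass at 800 and 1600 mg.
2. Confirm this with a higher worn loading, since a closed vessel may saturate when the body does not. Any model covering 1600 mg needs wear data that reach it.
3. Fit each sink curve to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A is the fast pool, and B is the remaining load. Include samples from the first eight hours.
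4. Hold those amounts fixed, divide α and β by (1 + γ), and solve for the γ that matches mean release at removal. Give every loading its own γ. This matters most, because a common value would carry the bench differences into the forecast.
5. Fit γ against loading, perhaps with a quadratic, and use it only for interpolation.
6. Drive a population pharmacokinetic model with the slowed release rates. Allow separate burst and sustained absorption rates and log-normal variability on γ, and fit serum levels and individual released amounts jointly.
7. Withhold an intermediate strength, refit, and aim to predict its area under the curve and peak within 10%.

This approach rests on limited evidence, with saturation inferred, and peaks deserve particular caution. If worn rings confirm a plateau, however, more loading will not double exposure.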